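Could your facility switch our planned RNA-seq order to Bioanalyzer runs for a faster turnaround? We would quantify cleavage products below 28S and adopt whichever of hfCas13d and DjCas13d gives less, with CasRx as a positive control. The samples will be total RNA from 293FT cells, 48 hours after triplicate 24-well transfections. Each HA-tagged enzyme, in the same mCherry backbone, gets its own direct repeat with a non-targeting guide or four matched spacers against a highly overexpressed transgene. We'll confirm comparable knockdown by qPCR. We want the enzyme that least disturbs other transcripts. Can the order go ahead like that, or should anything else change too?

A Bioanalyzer trace registers the sizes and amounts of abundant RNA, so products below 28S chiefly report ribosomal RNA that was cut into fragments stable enough to accumulate. The intended conclusion concerns disturbance of other transcripts. Getting from one to the other requires that the fragments arise from activated enzyme, that the enzymes are compared at similar on-target activity, and that a given amount of ribosomal cleavage implies similar messenger RNA damage for both.

The first two links are reasonably covered. Non-targeting guides would expose degradation from transfection or handling, the abundant transgene should give strong activation, and CasRx shows whether fragments can be detected. Matched spacers, a shared backbone and qPCR guard against an enzyme looking clean simply because it is inactive.

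The third link is assumed. hfCas13d is an engineered CasRx, so a weaker version of the CasRx pattern would plausibly mean less collateral activity. DjCas13d is a different ortholog, whose preferences for sequence and structure, and whose access to exposed loops on an assembled ribosome, may differ. It could cut messenger RNAs freely while sparing 28S, or cut 28S at scattered sites that yield no distinct peak. Either would make it win on the trace without being the gentler enzyme. The CasRx control cannot reveal this, because it validates the readout only for CasRx, and the qPCR measures only the intended target. Guide-dependent cutting of partly complementary transcripts would also be invisible.

Such a mismatch is a risk and may not occur, but it lies along exactly the comparison being made, and the traces would look equally convincing either way. The choice therefore needs a measurement of the transcripts themselves.

Keep the RNA-seq order, with the same transfections and knockdown confirmation. Add external spike-in RNA in proportion to cell number before extraction, since ordinary normalization can conceal a broad loss of messenger RNA. Then adopt the enzyme that disturbs endogenous transcripts least at comparable knockdown.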